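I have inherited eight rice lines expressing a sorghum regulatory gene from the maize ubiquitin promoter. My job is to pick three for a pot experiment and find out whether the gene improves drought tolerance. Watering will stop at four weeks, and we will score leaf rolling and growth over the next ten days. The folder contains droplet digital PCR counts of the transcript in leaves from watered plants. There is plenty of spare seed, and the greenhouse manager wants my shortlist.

A shortlist copied from those counts could lead me to call a protective gene useless. Stress can alter promoter activity and RNA stability, even with a constitutive promoter, so my best watered line might have little transcript left as the soil dries. I need to choose on expression during drought.

1. I will grow all eight lines and wild type in watered and drying pots, with at least three independent leaf pools per line and treatment.
2. I will match the real experiment's plant age and soil moisture, and harvest both treatments within the scoring window. If drought delays development, I can add a short treatment of plants at the same stage.
3. I will divide transgene copies by the geometric mean of the reference copies, after checking that the references hold steady under drought.
4. For each line, I will calculate retention = normalized level in drought / normalized level with watering. A value near one means stable expression, and I will judge any drop against replicate scatter.
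5. I will pick the three lines with the highest levels in drought and report retention beside their growth.

If just one line drops, I will suspect its insertion site and use another. If independent lines drop together, the construct is implicated, and a lack of tolerance would be inconclusive.

Only then would I test an unrelated reporter with the same promoter and terminator. If it stays steady, I will search my transcript for complementarity to drought-induced rice microRNAs, disrupt candidate sites synonymously and make new lines. Growing original, recoded and wild-type plants together under both regimes will show whether the transcript persists and whether downstream genes and tolerance follow it. Success would not prove microRNA cleavage.

The evidence for this problem is narrow and comes from salt stress, so my lines may be fine. The paired counts will tell me.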